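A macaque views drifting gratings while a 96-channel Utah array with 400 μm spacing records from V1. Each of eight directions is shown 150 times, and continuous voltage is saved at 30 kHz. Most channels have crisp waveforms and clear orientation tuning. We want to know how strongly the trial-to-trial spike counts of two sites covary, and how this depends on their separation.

The natural first attempt is to subtract the across-channel median and threshold each electrode. But voltage is local spikes plus spatially correlated background, and the median removes only the array-wide part. The remainder can push electrodes across threshold together while waveforms look normal.

Suppose shared events supply a fraction c of Poisson-like counts with mean μ. Each variance is μ and the covariance is cμ + (1 − c)μr_true, so r_observed ≈ c + (1 − c)r_true.

We therefore need uncorrelated background before detection. If its covariance is C = EΛEᵀ, choosing W = E(Λ + εI)^(−1/2)Eᵀ gives WCWᵀ ≈ I, with a small ε for stability. This is ZCA whitening, which keeps outputs associated with their electrodes.

C must describe background alone, which takes two passes. Compute W from the high-passed, median-subtracted voltages X, and mark events beyond 3σ in WX. Re-estimate C from X without them, and apply the new W to all of X. Detect troughs starting at −6σ of the whitened background.

Practical evidence is limited, so check that coincidences within ±0.5 ms approach chance, the partner's rate times 1 ms.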